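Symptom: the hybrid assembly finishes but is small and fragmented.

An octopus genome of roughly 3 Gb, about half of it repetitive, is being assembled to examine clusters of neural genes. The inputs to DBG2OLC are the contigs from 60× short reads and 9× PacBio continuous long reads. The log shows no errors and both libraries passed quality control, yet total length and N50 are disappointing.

Likely cause: Some contigs are misleading anchors. Collapsed repeats tie unrelated long reads together, while very shallow or short contigs offer little reliable information. Adding more contigs to recover the missing length can make matters worse.

Remedy: Make a scatter plot of contig depth versus length. Read the single-copy depth, D, from the cluster of long contigs, since reported k-mer depth falls below nominal coverage. Remove contigs of 300 bp or less and those outside about 0.5D to 1.5D, adjusting to the plot. For a heterozygous specimen, also try a lower minimum. Accept the loss even if it approaches half the bases, because the long reads can still contribute that sequence.

Rerun with `LD 0` so that the compressed reads are rebuilt, and keep `RemoveChimera 1`. Use the reduced set for consensus as well, then polish with short reads.

Verification: This remedy has not been widely tested. Compare length and N50 against an unfiltered run with the same settings, and examine BUSCO duplication and mapped read pairs for signs that any gain is artificial.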